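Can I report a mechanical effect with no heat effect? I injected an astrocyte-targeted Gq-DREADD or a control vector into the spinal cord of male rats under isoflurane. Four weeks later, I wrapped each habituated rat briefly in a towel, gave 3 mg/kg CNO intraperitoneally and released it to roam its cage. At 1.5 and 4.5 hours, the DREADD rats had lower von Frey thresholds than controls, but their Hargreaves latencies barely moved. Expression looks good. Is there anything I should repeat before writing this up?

Nothing you describe calls for a repeat, so go ahead with the ordinary analysis.

The situation in which I would distrust a negative result is when CNO is given to an anesthetized rat. Input from touch and movement during the first minutes of astrocyte activation appears to decide whether nociceptive synapses get stronger or weaker. A rat that lies unconscious through that period can show normal mechanical thresholds later, even though it is wide awake by then.

Your isoflurane, however, was for surgery four weeks earlier. On dosing day, the rats were conscious, handled and immediately free to move, so they had that input. Their mechanical hypersensitivity also shows that the activation worked.

For each assay, subtract each rat's baseline from its later values. Then compare DREADD and control animals in a repeated-measures model, and give the group differences with confidence intervals. Mechanical hypersensitivity with little change in heat sensitivity is the expected pattern for this manipulation. Report that you detected no heat effect, and let the interval show how large an effect you can exclude.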